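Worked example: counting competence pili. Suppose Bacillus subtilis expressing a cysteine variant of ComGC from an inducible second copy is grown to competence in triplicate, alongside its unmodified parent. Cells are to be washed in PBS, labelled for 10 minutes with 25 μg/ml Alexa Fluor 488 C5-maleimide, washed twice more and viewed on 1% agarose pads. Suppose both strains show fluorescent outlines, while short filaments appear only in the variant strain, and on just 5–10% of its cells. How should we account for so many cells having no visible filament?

I first want to know whether the filaments are pili at all, since maleimide reacts with any accessible thiol and the dye can stick to surfaces. The outlines in both strains show that this background exists. But to explain the filaments, it would have to decorate a structure present only in the variant strain. The parent has the same flagella, wall and native pili, receives the same treatment, and shows none. Provided it also received the inducer, the engineered ComGC is by far the likeliest source of the signal.

Next I look at the denominator. Growing B. subtilis to competence does not make every cell competent. The ComK switch is bistable, and typically only about 10–20% of a laboratory strain's cells turn it on. Inducing ComGC in the others does not give them pili, because they lack the rest of the assembly machinery. On that rough basis, 5–10% of all cells corresponds to anywhere from a quarter to nearly all of the competent ones.

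Some pili will also be missed, and the parent cannot correct for that because it measures only false positives. Pili retract, washing may break them, and short ones can be hidden by the bright outline or lie outside the focal plane. These losses could plausibly halve the count, but I do not need a tenfold detection failure to explain the result.

I would conclude that most cells have no filament because they are not competent, and that the remainder were between extension events or had pili that escaped detection. The 5–10% is an expected snapshot figure and a lower bound on the fraction that make pili. A ComK-dependent reporter in a second colour would give the fraction per competent cell, and I would expect the filaments to be concentrated on those cells.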